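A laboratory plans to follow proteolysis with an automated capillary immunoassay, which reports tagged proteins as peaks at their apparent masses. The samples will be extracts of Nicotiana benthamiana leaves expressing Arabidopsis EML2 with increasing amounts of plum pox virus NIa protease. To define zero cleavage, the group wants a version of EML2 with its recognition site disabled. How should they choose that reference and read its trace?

Start with what makes each peak. The full-length signal reflects synthesis minus turnover and cleavage, so it can stay large while cutting continues. Fragments are therefore the evidence to use. Each cut makes two, but one may barely accumulate, so both ends need tags.

Other leaf enzymes can also make fragments. For each construct and tag, at equal loading, it follows that:

NIa-dependent signal = fragment area with active protease − fragment area with inactive protease.

Zero is informative only if the enzyme works, so a well-cut wild type must run alongside.

Finally, the instrument reports size, and cuts at the original bond or a neighboring one look alike. Any NIa-dependent peak near a wild-type fragment's position thus disqualifies the reference. Simply replacing the P1 glutamine, just before the cut, with alanine falls short here, since plum pox protease still cuts that EML2 mutant in leaves, though less efficiently than wild type.

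The rule follows. Keep a mutant with no such peaks. Otherwise, first try alanine at both P2 and P1, and repeat the measurement before assigning it zero.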